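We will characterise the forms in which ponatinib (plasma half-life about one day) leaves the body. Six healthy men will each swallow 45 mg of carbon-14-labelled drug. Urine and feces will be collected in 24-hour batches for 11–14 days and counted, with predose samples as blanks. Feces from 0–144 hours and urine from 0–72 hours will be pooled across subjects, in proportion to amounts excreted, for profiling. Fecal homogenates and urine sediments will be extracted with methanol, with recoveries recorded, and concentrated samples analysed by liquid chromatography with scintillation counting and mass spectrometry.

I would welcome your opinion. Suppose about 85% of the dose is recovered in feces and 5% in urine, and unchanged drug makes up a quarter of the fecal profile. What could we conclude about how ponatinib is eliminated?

Your pooling windows are the first thing I would weigh. At 144 hours, six parent half-lives have passed, leaving about 2%. Allowing a day or two for gut transit and somewhat slower metabolites, the pool should still hold roughly 80–95% of the fecal label, which your daily counts will confirm. Even if a fifth were missed and were entirely parent, its share would rise only from 25% to 40%, leaving metabolites dominant. The urine window is less complete, but that whole route carries just 5% of the dose.

Extraction could also skew the profile, but parent is unlikely to be preferentially left behind by methanol, and your recorded recoveries will bound the error.

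The origin of the fecal material is less certain. Parent could be unabsorbed, secreted into bile or gut, or regenerated from metabolites by bacteria, which might also form some metabolites themselves.

With 90% recovered, you could conclude that ponatinib is eliminated mainly by metabolism followed by fecal excretion, with little renal contribution. Assuming good extraction, roughly 21% of the dose, or 10 mg, leaves in feces unchanged, and roughly 64%, or 29 mg equivalents, as metabolites. These data would not establish absolute bioavailability or how much parent is cleared in bile.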